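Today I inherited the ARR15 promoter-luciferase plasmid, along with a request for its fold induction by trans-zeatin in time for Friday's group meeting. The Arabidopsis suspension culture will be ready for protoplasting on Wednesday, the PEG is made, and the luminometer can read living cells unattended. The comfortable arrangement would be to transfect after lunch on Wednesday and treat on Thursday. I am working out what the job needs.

A Thursday number could make a responsive promoter look nearly inert. The cells would still answer cytokinin, but luciferase made overnight would probably drown out most of the increase.

I'll finish transfecting by nine on Wednesday. At three, I'll split the cells, add 200 µM luciferin and start baseline readings. At four, I'll give 1 µM trans-zeatin or mock to four wells each and leave the reader running. My answer will be the ratio of post-treatment curve areas. Since six hours is only established for one culture, I'll also try four and eight.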